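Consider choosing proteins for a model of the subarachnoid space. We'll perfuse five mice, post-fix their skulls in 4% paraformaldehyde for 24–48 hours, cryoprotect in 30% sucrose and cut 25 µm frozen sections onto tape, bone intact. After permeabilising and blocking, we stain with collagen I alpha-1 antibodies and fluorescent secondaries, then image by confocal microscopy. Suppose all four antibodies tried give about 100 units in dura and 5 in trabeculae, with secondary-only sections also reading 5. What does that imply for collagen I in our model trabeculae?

Your signal comes from secondary antibody bound to accessible collagen I epitopes, plus autofluorescence and nonspecific binding. Subtracting the secondary-only value leaves about 95 units in dura and none in trabeculae. That is what you would see if trabeculae lacked collagen I, so the question is whether anything could hide a substantial amount.

Fixation can mask epitopes, and the cells wrapping trabeculae could impede antibodies. However, the dura went through the same fixation and stains strongly despite its densely packed collagen. Sectioning cuts trabeculae open, permeabilisation improves access further, and four antibodies agree, although their epitopes may overlap. Masking would have to be almost complete and confined to trabeculae, which seems unlikely. Glow from bone or tape is also a poor explanation, since total background is only 5 units.

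Size deserves a thought too, because a strand thinner than the optical section looks dimmer than a thick sheet of the same material. As a rough estimate, even a fivefold to tenfold dilution of dura-like staining would leave 10 to 20 units above background, which you should see. Sparse fine fibrils could escape detection, but a dense collagen I core probably would not. Since you are measuring identifiable trabeculae, their loss during cutting doesn't explain the result either.

I would read this as little or no detectable collagen I in these mouse trabeculae, with far less than in dura. The 5 units are background, so they don't mean 5% of the dural content. For a model based on this tissue, use collagen I for the dura, but don't make it the main trabecular protein on this evidence. Stain for other candidates, such as collagens III and IV and laminin, before choosing one. If the model is meant to be human, check human tissue, whose larger trabeculae may differ in composition.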